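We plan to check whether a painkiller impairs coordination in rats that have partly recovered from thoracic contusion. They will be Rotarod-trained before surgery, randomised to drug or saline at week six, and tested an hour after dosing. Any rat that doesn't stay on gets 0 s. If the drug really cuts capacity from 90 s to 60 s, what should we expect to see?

Your measurement needs the animal to do something beyond possessing coordination. When a readout carries a second condition, it goes silent wherever that condition fails, and real effects are missed, harmful ones included. T cell screens based on multiplication overlook some tumour killers in this way, possibly because dividing takes more stimulation than killing.

Your second condition is that the rat tries. After thoracic contusion, a third to a half may not, however well trained, though the evidence is slim. If half refuse in each group regardless of ability, expect about 45 s against 30 s, with much wider scatter. You could wrongly declare the drug harmless. If it also changes willingness, the gap could shift either way.

Record whether each trial was attempted separately from how long it lasted. Before dosing, define an attempt as forepaw grasping with effort, and have a blinded operator judge it. Keep 0 s for rats that try and cannot manage. Otherwise rest the rat, check for pain, and retry twice before coding refusal with latency blank. Commit to comparing attempted trials, reporting each group's refusals, and saying whether counting them as zeros changes your conclusion.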